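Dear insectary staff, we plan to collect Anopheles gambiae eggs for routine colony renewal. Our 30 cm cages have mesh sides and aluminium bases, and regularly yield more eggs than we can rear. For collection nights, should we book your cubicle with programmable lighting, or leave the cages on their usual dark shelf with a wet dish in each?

A reflective base around a collector gave us pause, because surroundings that resemble an animal's goal can draw it off target. In dark walk-in cages this species often lays on the metal, probably because it suggests water and the dish is hard to locate. There we would keep a dim lamp on a dish near the shelter.

That difficulty arises with a small dish in a large space. Your females are always close to theirs, and small cages that already yield well need no lamp. Keep them on the dark shelf, add the dishes before dusk two to three days after feeding, and collect in the morning.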